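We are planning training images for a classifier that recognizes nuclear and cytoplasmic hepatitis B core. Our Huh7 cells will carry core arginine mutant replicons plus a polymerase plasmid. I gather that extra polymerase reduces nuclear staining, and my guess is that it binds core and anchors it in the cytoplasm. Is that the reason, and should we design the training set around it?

Anchoring is only a hypothesis, and restored DNA synthesis altering capsid maturation could also explain it. Plan around the reported shift itself, because heavy helper dosing could leave you short of nuclear examples.

Begin below a 1:5 helper-to-replicon mass ratio. Image each mutant and wild type with helper or equal empty vector, matching timing, antibody and core expression. Reduce helper if wild type or a known nuclear mutant becomes less nuclear. Since wild type can be nuclear too, label coded cells by appearance alone, and train on both conditions.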